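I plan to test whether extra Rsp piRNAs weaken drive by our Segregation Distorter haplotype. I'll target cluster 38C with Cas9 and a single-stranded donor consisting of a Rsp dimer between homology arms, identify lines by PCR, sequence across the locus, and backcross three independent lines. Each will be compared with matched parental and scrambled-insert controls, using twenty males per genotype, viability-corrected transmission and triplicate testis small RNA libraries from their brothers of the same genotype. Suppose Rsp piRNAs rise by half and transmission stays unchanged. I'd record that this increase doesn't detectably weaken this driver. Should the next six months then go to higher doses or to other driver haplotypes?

A rise of one half means little until I know where it starts. My libraries all come from the genotypes being tested for drive, so they measure the gain against males that also carry SD. If the driver depletes Rsp piRNAs, as my hypothesis would suggest, that baseline could be low. Supposing it leaves a quarter of the normal amount, my insert would lift that to three-eighths, repairing only a sixth of the deficit. The quarter is a guess, but unchanged transmission would then be unsurprising even if piRNA loss were the whole mechanism.

Counting worries me less. Twenty males with about a hundred offspring each give 2,000 flies per genotype. At 99% transmission, about twenty inherit the sensitive chromosome, and at 95% about a hundred do, which should show despite variation among males. Nor is the insert likely to become a significant target of drive, since one 240 bp dimer is tiny beside the hundreds of repeats on a sensitive chromosome. The scrambled insert covers disruption of 38C, while three backcrossed lines and the viability correction make a masking background effect unlikely.

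My proposed wording therefore holds, but it leaves open whether I reached a useful dose. A weaker haplotype might respond to a small increase, yet each would bring its own inversions and modifiers, and I could spend six months collecting negatives with the same ambiguity. Longer inserts will probably need a plasmid donor, and their output may not scale with copy number, but a dozen fly generations should allow one round of building, backcrossing and testing.

I'll put the six months into higher doses against this driver. While cloning, I'll sequence testis small RNAs from males with the same sensitive chromosome and no SD, then aim for a series that reaches and exceeds their level. If drive persists there, other haplotypes become worth the time.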